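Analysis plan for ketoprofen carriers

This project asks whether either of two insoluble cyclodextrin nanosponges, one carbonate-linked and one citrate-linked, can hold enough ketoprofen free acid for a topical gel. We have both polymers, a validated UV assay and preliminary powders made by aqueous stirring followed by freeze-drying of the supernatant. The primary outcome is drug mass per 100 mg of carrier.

Each polymer that remains a workable solid in absolute ethanol will be soaked at 5 mg/mL in a 10 mg/mL ethanolic ketoprofen solution, stirred for 48 hours, filtered off and dried before assay. Our preliminary powders may understate achievable loading about tenfold, because water dissolves little drug and supernatant recovery omits sedimented carrier. Complete dissolution seems to count for more than the hydrophobic attraction that water provides. Since support for this is slim, we will also load from water and 50% ethanol, collect the same fraction throughout, and select by measured loading.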